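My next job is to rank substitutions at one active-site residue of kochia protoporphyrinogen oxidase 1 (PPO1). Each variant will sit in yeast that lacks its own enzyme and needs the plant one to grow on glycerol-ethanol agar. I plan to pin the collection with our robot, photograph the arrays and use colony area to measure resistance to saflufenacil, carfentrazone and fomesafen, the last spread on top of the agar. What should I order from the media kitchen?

I need agar at two pH values. Yeast living on this enzyme is more sensitive to saflufenacil at pH 3 than at pH 6, and the order flips for carfentrazone. With a single batch, wild type could form full colonies on one herbicide and flatten my ranking. Acidity might let more uncharged saflufenacil into cells, though changed stability, solubility or efflux could also account for it. I can't explain carfentrazone's preference.

Before committing the collection, I'll pin wild type and a known resistant variant on 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, beside matched DMSO plates. That means mixing in 5 mL and 1 mL per liter, respectively, of 100 mM stocks. These doses suppress wild type and spare resistant variants. Both are hundreds of times the enzyme IC50, and I might get away with less.

Fomesafen spread on top leaves this yeast growing at either pH despite potently inhibiting the enzyme, so those colony areas would say nothing about resistance. I'll move fomesafen to an enzyme assay and rank only arrays where wild type is suppressed.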